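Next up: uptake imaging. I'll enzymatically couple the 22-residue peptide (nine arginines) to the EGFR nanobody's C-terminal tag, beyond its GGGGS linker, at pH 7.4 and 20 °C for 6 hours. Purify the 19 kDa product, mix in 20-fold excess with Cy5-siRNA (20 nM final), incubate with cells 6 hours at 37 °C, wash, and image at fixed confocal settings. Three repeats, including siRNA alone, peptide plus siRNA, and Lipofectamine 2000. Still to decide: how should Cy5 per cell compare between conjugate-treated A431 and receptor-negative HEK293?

My first question is whether the nanobody will still bind with nine arginines attached. A VHH is a compact, stable domain whose C-terminus lies at the opposite end from its binding loops. The linker adds separation, and the coupling conditions are mild. A 20-fold excess over 20 nM siRNA gives 400 nM conjugate, so with a typical affinity of a few to a few tens of nanomolar, binding would have to weaken at least tenfold or so to matter much. I see no reason to expect that.

Next I ask what differs between the lines besides EGFR. Arginine-rich peptides bind surface glycosaminoglycans, and the lines also differ in size and endocytic activity, so their background uptake won't cancel exactly. Could it swamp targeting? There are about 180 arginines per 40 or so siRNA phosphates, enough to form complexes and give some nonspecific sticking. But 400 nM is well below the several micromolar at which nona-arginine enters cells wholesale. Meanwhile, A431 carries roughly one to two million receptors per cell. Even at one siRNA per twenty conjugates, filling them once would capture something like 50,000–100,000 siRNAs per cell. HEK293 would need much greater nonspecific uptake to erase that advantage, and the peptide-plus-siRNA wells will show any such difference.

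I also consider that washing leaves some complex on the surface. That contributes to cell-associated Cy5, but six hours at 37 °C allows substantial internalization, and confocal sections can separate a membrane rim from interior spots.

I expect clearly more Cy5 per cell in conjugate-treated A431, largely as intracellular puncta, with a weak but probably nonzero signal in HEK293. The conjugate should outperform peptide plus siRNA in A431 and offer little advantage in HEK293. Naked siRNA should be nearly dark, while Lipofectamine should label both lines.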